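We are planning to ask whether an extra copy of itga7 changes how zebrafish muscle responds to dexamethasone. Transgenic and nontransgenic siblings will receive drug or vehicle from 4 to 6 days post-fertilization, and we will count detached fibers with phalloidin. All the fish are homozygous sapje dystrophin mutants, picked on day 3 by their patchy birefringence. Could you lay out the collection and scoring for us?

Fix the larvae directly from their normal rearing conditions when treatment ends. Direct fixation can mislead in otherwise healthy fish given dexamethasone, whose fibers may stay attached because the animals hardly swim. Those fish need about an hour awake at 39 °C to reveal their weakness. Your sapje larvae lose fiber attachments during ordinary life, as their patchy birefringence already shows. Heating them could kill fish or damage every group so heavily that differences disappear.

1. Randomly allocate larvae of each genotype to drug or vehicle, so that initial severity is spread evenly. Aim for at least 20 per group, drawn from three independent experiments.
2. Maintain every dish at 28.5 °C with the same volume, density and solvent concentration. Pipette gently, because rough handling can add lesions to dystrophic muscle.
3. On day 6, write down how many have died in each group. Losing the worst affected fish can make the survivors look misleadingly good.
4. Anesthetize with 0.2 mg/mL tricaine and transfer promptly to 4% paraformaldehyde. Leave the samples at 4 °C for 18 hours or longer.
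5. Wash, permeabilize and stain all groups together with fluorescent phalloidin. Image the same stretch of trunk to the same depth in each larva.
6. Hide the group identities and count detached fibers, recognizing them by their curled, retracted ends and the spaces left at somite boundaries.
7. Assign severity classes using boundaries chosen before unblinding. Cutoffs designed for mild damage may put nearly every sapje larva in the top class, so choose ones that span your counts.
8. Compare the class distributions with a chi-square test, using an exact test where cells are sparse. To claim that the transgene alters the drug response, also test the genotype-by-treatment interaction in an ordinal regression.

The result will describe how the transgene and steroid affect spontaneous fiber detachment in dystrophin-deficient muscle.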